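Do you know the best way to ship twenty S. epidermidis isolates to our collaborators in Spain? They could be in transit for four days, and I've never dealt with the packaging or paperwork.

I'd send them at ambient temperature on agar slopes or Amies transport swabs, where they will easily survive four days. Clinical isolates normally travel as UN3373, Biological Substance, Category B. Ask your biosafety officer to confirm this and provide a trained packer.

1. Ask your collaborators to check Spanish import requirements, especially if you are outside the EU, and start any material transfer agreement now.
2. Grow pure cultures overnight on tryptic soy slopes in plastic screw-cap tubes, seal the caps, and keep frozen backups.
3. Buy a P650/PI650 kit rated to 95 kPa. Cushion the tubes separately inside the leakproof secondary container with absorbent, and put an itemised list between that and the rigid outer box.
4. Mark the box with the UN3373 diamond, "Biological Substance, Category B", both addresses and a responsible person's phone number.
5. Book a courier that accepts UN3373, and put that number and name on the waybill. No dangerous goods declaration is needed, but from outside the EU include a pro forma invoice with a nominal value and the recipient's EORI number.

Ship on a Monday, avoiding Spanish holidays, and ask them to subculture on arrival. Frozen stocks on dry ice are only worthwhile if subculturing must be minimised, as they need extra labelling and enough ice to cover delays.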